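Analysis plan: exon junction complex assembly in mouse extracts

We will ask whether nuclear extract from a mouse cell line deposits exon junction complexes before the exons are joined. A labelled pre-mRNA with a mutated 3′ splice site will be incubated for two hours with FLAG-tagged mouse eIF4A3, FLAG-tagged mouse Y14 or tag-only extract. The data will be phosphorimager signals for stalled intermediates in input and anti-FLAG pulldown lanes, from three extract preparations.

The primary measure will be recovery with 1% Empigen BB present during binding and all washes, without UV crosslinking. In human extracts, mild buffer lets eIF4A3 recover stalled RNA that has no deposition site, which inflates apparent loading. Empigen eliminates that signal, while both eIF4A3 and Y14 still recover RNA carrying a deposited complex.

We expect mouse extract to behave similarly and will verify this with two controls. A stalled substrate with a 15-nucleotide first exon should give only background in Empigen, and spliced mRNA from an unmutated substrate should remain recoverable with both baits.

Every reaction will be divided between mild buffer and the same buffer with Empigen. Each entire pulldown will run beside 12% of its own input. We will compare recoveries, calculated as (pulldown − tag-only background) ÷ input signal × 0.12, since the substrates can differ in first-step efficiency.

If spliced mRNA is lost in Empigen, we will not interpret missing intermediates as failed assembly. If both controls pass, we will score Empigen-resistant recovery of the full-exon intermediate as deposition before ligation.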